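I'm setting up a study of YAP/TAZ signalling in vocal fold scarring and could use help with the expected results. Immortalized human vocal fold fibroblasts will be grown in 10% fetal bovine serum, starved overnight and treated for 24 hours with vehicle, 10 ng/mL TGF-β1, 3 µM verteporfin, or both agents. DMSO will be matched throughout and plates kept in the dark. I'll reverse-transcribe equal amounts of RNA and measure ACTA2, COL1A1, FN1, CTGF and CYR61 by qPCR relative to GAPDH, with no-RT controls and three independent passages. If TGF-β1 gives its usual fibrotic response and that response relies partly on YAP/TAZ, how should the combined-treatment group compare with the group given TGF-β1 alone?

If this gave you a misleading answer with clean controls, I would look first at the condition of the cells at harvest. Verteporfin can stress serum-starved fibroblasts independently of YAP/TAZ, and loading equal RNA would hide cell loss. However, uniform loss would not lower a transcript relative to GAPDH. Mimicking inhibition would take substantial selective suppression or a rise of roughly one cycle's worth in GAPDH. At 3 µM for 24 hours in the dark, some stress is plausible, but it is unlikely to dominate if monolayers, RNA yields and raw GAPDH Ct values remain comparable.

Light exposure during harvest is another unseen step, because verteporfin can cross-link proteins even in lysates. That mainly troubles western blots, and brief handling before denaturing RNA extraction leaves little time for transcripts to change.

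You should therefore expect lower expression of all five genes with combined treatment than with TGF-β1 alone. CTGF and CYR61, as direct YAP/TAZ–TEAD targets, should fall most clearly, possibly below vehicle. ACTA2, COL1A1 and FN1 should be partly reduced and will probably remain above the verteporfin-only group, since Smad signalling continues. Compare the TGF-β1 induction with and without verteporfin to separate a blunted response from a lower baseline.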